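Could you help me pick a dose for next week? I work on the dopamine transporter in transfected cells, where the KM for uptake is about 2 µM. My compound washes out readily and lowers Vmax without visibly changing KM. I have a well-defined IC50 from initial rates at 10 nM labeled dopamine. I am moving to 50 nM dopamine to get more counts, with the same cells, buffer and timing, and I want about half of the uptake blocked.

Use the IC50 you already have. An apparently steady KM can mislead when substrate rises enough to push many transporters inward, since compounds that favor that conformation then gain potency. Both of your dopamine concentrations are far below KM, however. Fractional saturation, [S]/(KM + [S]), goes from about 0.5% to 2.4%, so your compound meets essentially the same resting population either way. Extra curves at high dopamine would not change this dose. Include your normal vehicle and nonspecific uptake wells, and expect roughly half the specific signal to remain.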